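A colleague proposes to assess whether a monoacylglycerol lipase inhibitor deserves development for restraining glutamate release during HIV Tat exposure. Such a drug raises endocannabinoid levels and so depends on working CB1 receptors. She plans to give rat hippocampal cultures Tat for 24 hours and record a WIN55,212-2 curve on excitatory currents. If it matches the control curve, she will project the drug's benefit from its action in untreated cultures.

The projection could be too optimistic. Her drug works through 2-AG, and at these synapses Tat, in one form at least, lowers 2-AG's potency about fourfold and largely eliminates THC's effect without moving the WIN curve. Inhibiting the lipase does not remove that deficit. Since the finding is inconsistent across labs, she should verify it in treated and control sister cultures, comparing 2-AG curves that bracket 0.4–1.6 µM (0.5 Hz stimulation) and THC at 0.1–1 µM (0.1 Hz). I would approve the plan once its projection uses the treated cultures' own 2-AG curve.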